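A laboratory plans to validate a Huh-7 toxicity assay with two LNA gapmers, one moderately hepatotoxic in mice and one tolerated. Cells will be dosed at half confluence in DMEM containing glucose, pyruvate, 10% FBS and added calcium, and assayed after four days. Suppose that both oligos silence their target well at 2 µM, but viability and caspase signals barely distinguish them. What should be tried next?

Poor delivery would be the usual suspect, but good silencing shows that the oligos enter the cells.

More telling is that the comparison uses a single, well-supplied culture condition. An agent whose effect depends on some accompanying cue or burden looks feeble when that partner is missing. Thus an extract that boosts a skin hormone's action can leave pigment genes untouched in cells cultured without the hormone.

Here the missing partner is probably dependence on mitochondria. Hepatoma cells draw much of their ATP from glycolysis and can survive considerable mitochondrial damage while glucose lasts. The assay would understate the toxic gapmer's effect, and the laboratory might abandon a usable cell line.

The next thing to change is the sugar. Galactose forces these cells to respire, and can turn a weak response to a hepatotoxic gapmer into clear cell death and caspase activation. For 50 mL, combine 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, reserving the remainder for oligo. Low-glucose DMEM is no substitute. Repeat with a series up to 2–3 µM for two to five days, normalizing to untreated cells in the same sugar and calcium. The toxic gapmer should cause cell loss by about 72 hours, while untreated and tolerated-oligo wells should stay healthy.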